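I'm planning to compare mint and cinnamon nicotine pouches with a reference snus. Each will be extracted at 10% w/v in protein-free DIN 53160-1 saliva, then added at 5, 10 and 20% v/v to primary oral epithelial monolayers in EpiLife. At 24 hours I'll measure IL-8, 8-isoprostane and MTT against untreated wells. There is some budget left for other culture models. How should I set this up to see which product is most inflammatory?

Spend that budget on EpiOral tissue. In your monolayers, those saliva percentages cause a dose-related IL-8 increase of up to roughly fifteen times, and MTT gives no warning. All three products could look inflammatory, or real differences could be obscured. The 3D tissue has no consistent IL-8 response to saliva, even at full strength.

1. Start with ORL-200 and your present recipe. Undiluted complete saliva would raise 8-isoprostane by half or more.
2. Apply 20–100% saliva apically without product, alongside buffer and air-exposed tissues, and measure all three endpoints.
3. Give a known IL-8 inducer with and without saliva, since a low blank is only meaningful if the tissue can still respond.
4. Use those readings to commit to a recipe, percentage and model as one decision.
5. Measure nicotine if you strengthen the extracts. Expect to miss about a sixth at 10% snus loading, and about a third at 30%.
6. Top up every dose to the same saliva content, report the vehicle's own effect, and rank the products by their increase over it.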